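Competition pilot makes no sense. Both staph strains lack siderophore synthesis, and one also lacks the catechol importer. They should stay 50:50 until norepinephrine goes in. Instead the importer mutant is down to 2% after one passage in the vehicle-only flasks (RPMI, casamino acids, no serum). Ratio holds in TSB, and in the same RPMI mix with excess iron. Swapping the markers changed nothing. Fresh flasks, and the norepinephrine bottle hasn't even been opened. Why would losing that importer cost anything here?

Most likely the casamino acids are already supplying something the importer can use. They can contain catechol-like iron carriers that let siderophore-null staph grow while an importer mutant starves, so your vehicle flasks may not be ligand-free. The ratio holding with excess iron fits this, though the active compound and how much it varies between suppliers are uncertain.

Run these in parallel, with washed monocultures with and without about 20 µM ferric chloride alongside:

- Drop the casamino acids, or replace them with purified amino acids at the lowest level giving good growth with iron. If the ratio holds, switch to that medium. Another lot may have the same problem, and Chelex won't reliably remove an organic ligand.
- Omit the vehicle if it contains ascorbate or another additive that could mobilize iron. If that helps, dissolve the norepinephrine fresh in water.
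- Test a complemented mutant or an independent isolate. If complementation fails or the new isolate competes normally, suspect a secondary mutation or polar effect and rebuild the strain.

If the cost persists in defined medium and complementation removes it, the importer may be using a metabolite that the cells release. Spent medium favoring the importer-positive strain would support that.

If you keep the casamino acids, use one lot and titrate heat-inactivated horse serum, starting around 0.05 to 0.2%, with norepinephrine at 50 to 200 µM. Serum, or partly saturated transferrin, suppresses weak iron sources and supplies the bound iron that norepinephrine mobilizes. Before the next pilot, confirm that both strains barely grow unaided, both grow with excess iron, and norepinephrine rescues only the importer-positive one. Then plate at time zero and a few hours in, and report fitness relative to vehicle.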